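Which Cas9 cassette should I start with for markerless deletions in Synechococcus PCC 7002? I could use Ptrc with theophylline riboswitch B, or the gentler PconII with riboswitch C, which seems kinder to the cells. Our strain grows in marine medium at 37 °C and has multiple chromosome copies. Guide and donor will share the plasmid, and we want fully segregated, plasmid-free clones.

Best answer: Your second option buys safety by making less enzyme, although each cell contains several targets. An inducible tool has to satisfy two demands, staying quiet while off and completing its work while on. Lowering expression overall can meet the first at the expense of the second.

For you, that could mean healthy transformants that keep wild-type chromosomes after induction, and weeks spent blaming guides. In Synechocystis, PconII designs reportedly edit poorly, probably because there is too little Cas9 for roughly twenty copies. That evidence is limited, and your organism may behave differently. You also can't infer tightness from weakness: in Synechocystis, C gives little output and still leaks.

Start with the strong promoter and tight switch. Copy the whole arrangement of Ptrc, its 5′ UTR, the constant region and riboswitch B, because the promoter's contribution hasn't been separated from the leader's. Before committing, run both cassettes with one guide beside a control lacking Cas9 expression. Count uninduced transformants, then plate with and without theophylline, trying 0.25 mM first. Among designs that transform well, choose by the fraction surviving multiplied by the fraction of survivors edited. To remove the vector, use PnrsB driving LVA-tagged MazF, after checking nickel induction in your strain, since Synechocystis supplies those regulators from its own chromosome.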